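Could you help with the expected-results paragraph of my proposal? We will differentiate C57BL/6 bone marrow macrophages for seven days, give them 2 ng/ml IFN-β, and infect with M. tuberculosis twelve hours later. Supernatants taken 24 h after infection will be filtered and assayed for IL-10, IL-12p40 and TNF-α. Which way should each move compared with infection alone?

The detail that decides this is how long the cells spend with the treatment before they are challenged. An input that dampens a response when it accompanies the trigger can amplify it when it comes much earlier, perhaps because it readies the cells, although that mechanism has not been established.

Here IFN-β precedes the bacteria by half a day. If you argued that it induces IL-10, and that IL-10 inhibits IL-12, you would predict a fall and might later discard a sound experiment for showing a rise.

Write that you expect all three to increase, TNF-α less strongly than IL-12p40. Leads of 8–12 h enhance those two despite the extra IL-10. Addition at infection suppresses them, cutting IL-12p40 by roughly 70%. The evidence for this reversal is limited, so propose a simultaneous-addition arm too, washed, infected and harvested alongside the pretreated wells. Compare each with matched untreated infected cells, and require suppression in the simultaneous arm before you claim a reversal. If the proposal includes receptor knockouts, predict them separately: without added IFN-γ, they make less of all three cytokines.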